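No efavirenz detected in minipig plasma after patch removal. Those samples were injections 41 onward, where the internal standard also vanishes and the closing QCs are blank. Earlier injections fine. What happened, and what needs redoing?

The analytical run failed from injection 41, so those results are invalid and say nothing about exposure. Losing both internal standard and QCs suggests failed injections, lost LC flow or spray, or an extraction error if those samples were prepared together.

Check the pressure traces and vial levels, then inject a fresh neat standard.

- If it's blank, check the needle, mobile phase, leaks, divert valve and source.
- If it's fine, reinject a failed QC. Recovery indicates a temporary instrument fault, while another blank points to preparation.

Once fixed, reinject everything from 41 with calibrators and QCs if within established extract stability. Otherwise, or if preparation failed, re-extract retained plasma. Keep earlier results only if bracketed by passing QCs and your SOP permits. The animal study doesn't need repeating.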